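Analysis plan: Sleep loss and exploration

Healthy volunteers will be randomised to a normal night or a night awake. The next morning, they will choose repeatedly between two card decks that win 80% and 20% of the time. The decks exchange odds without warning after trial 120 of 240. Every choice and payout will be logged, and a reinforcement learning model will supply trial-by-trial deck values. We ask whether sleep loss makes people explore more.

The primary outcome will be the proportion of lower-valued choices between the learning plateau and trial 120, using pre-choice values, Q. Habit and value favour the same deck in that window. Afterwards, habit can keep people on their earlier favourite long after the values cross, inflating even a late-trial score without any added exploration.

After reversal, we will separately report P(old chosen | old valued lower) and P(new chosen | new valued lower), with both denominators. "Old" means the participant's pre-reversal favourite. Greater randomness predicts increases in both phases. An increase limited to the old deck suggests habit or slow relearning.

All trials will also be fitted with P(old) = logistic(βΔQ + κΔH), using old-minus-new differences. Each deck's trace starts at zero and follows H ← H + η(c − H), where c is 1 if chosen and 0 otherwise, and η is estimated. We will cross-validate hierarchical models in which sleep alters choice consistency (β), habit (κ) or learning rates.

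Because this procedure is unvalidated, we will test it on simulated groups differing only in habit or only in randomness. If it confuses them, we will report a "lower-value choice rate" with both interpretations.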